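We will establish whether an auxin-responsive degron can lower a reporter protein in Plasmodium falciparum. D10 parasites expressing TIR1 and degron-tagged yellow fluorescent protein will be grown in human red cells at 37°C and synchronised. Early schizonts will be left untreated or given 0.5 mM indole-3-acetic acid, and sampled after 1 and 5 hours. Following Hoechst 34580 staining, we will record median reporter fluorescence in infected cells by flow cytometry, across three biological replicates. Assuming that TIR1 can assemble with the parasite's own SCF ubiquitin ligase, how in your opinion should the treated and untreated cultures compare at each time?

Early schizonts are still growing and making protein, so reporter fluorescence may change over five hours even without auxin. This would matter if treated cells were compared only with their starting value, but the synchronised untreated cultures provide a reference at each time. Most early schizonts should also remain unruptured over this interval, and Hoechst staining will show whether the populations have comparable DNA content.

Given a functional SCF–TIR1 complex, 0.5 mM indole-3-acetic acid should be ample to trigger ubiquitination and proteasomal destruction of the reporter. Degradation by this system typically takes tens of minutes and acts on existing protein, so it does not depend on dilution through division.

Treated parasites should therefore have clearly lower median fluorescence at one hour. By five hours they should be at least as depleted relative to controls, and probably more so, approaching a plateau where synthesis balances degradation. Some residual signal is likely, while untreated parasites should remain bright. The design is suitable for measuring the depth of that knockdown.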